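Keep null alleles when tracing temperature sensitivity

Complete loss of a gene can make mammalian cells temperature-sensitive. Mouse FM3A cells lacking the formin DIAPH3 divide normally at 32 °C but become multinucleated and grow poorly at 39 °C. Losing the protein causes the defect, and restoring it rescues the cells. Temperature sensitivity is usually blamed on a missense protein that heat inactivates, but a search that keeps only missense variants can throw away the causal gene.

The sharp rise in multinucleation does not appear at 37 °C in these cells, so do not exclude a gene just because it seems dispensable in standard culture.

When choosing genes for cDNA rescue of a recessive mutant, keep both truncating and missense variants that are homozygous and absent from the parent. Then shortlist genes by the broad process that fails, such as cell division, because mutants sharing a causal gene can fail at different stages. This can reduce dozens of variants to a handful, although it has not been compared with other filters or rankings.

If a truncation makes the shortlist, compare wild-type cDNA with empty vector at the permissive and restrictive temperatures. If expressed cDNA fails to rescue, prioritize other candidates. If it rescues, blot mutant and parent at the permissive temperature, using an antibody that binds upstream of the truncation. A remaining fragment could be heat-labile, whereas absent protein suggests a null. Then knock out the gene in the parent at the permissive temperature. Temperature sensitivity that cDNA reverses shows that loss is sufficient. Otherwise, consider the fragment or additional mutations.

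These tests do not explain why the need depends on temperature. For DIAPH3, that reason is unknown. Heat itself may create the need, or FM3A may have a backup protein that fails when warm. Keeping truncations is right either way.

The effect is established for one gene in one mouse cancer background, which does not tell you how common it is. Practical experience suggests that cell type matters, since DIAPH3 depletion reportedly causes binucleation in NIH3T3 cells even at 37 °C.

Favoring missense or other partly functional alleles is right when the gene is essential in the same parent at the permissive temperature, or when purified mutant protein loses activity on warming faster than the parent's. Otherwise, keep truncations that broadly fit the defect and test them alongside missense candidates.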